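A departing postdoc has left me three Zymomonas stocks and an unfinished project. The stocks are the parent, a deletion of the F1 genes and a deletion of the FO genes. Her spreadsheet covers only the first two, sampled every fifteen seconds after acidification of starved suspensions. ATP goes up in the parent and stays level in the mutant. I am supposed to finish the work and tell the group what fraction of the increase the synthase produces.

Her spreadsheet tempts me to answer "all of it." That would assume the F1 strain's other ATP sources survived starvation, yet such a strain can lose substrate-level production as well. I also cannot assume that the untested stock would look the same, because an FO deletion with healthy metabolism can still respond to acid. Both oddities are thinly documented and unexplained, so I need to check our own strains.

1. I will verify that both mutants are free of wild-type alleles, given the multiple genome copies. All three cultures get equal aeration near pH 6, because the mutants require oxygen and are sensitive to acid.

2. Starvation will last about three hours at 30 °C, in 100 mM potassium phosphate at pH 6.9 containing 2 mM magnesium sulfate.

3. I will pulse in 10 mm-scale aliquots of cells resuspended in 10 mM phosphate, after finding how much HCl lowers the pH by 3.5 units. Every batch supplies an acid tube, a mock tube and a 5 mM glucose tube. The glucose tube is indispensable, since neither sequencing nor plating shows whether these starved cells can make ATP without the synthase.

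4. I will tabulate absolute ATP per biomass beside fold changes, in case starting levels differ. Each response is R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.

5. Glucose gets judged first. If a mutant lags far behind the parent, its level acid trace is inconclusive and stays out of the arithmetic.

6. For a mutant that keeps up, the acid difference R(parent) − R(mutant), divided by R(parent), gives the provisional fraction requiring intact synthase. Whatever rise remains in that mutant I will label unexplained. If both fail, I will give no fraction.

7. As a cross-check, I will assay ATP hydrolysis in washed membranes, including parent membranes exposed to the FO inhibitor DCCD at 100 µM for 30 minutes. I expect F1 loss to remove nearly everything, and FO loss or DCCD to remove about half. Activity remaining without FO would suggest active F1, without proving that it synthesizes ATP.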